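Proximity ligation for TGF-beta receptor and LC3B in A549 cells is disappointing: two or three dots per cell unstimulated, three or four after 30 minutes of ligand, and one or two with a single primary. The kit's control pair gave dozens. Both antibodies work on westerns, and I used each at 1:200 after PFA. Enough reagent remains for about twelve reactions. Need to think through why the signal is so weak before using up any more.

My best bet is that one antibody stains poorly after PFA, since westerns only show recognition of denatured protein. The kit works, but my counts are barely above background.

Before spending reactions, I'll run ordinary immunofluorescence at 1:50, 1:100 and 1:200, comparing digitonin with cold methanol. Chloroquine (50 µM, four hours) should give clear LC3B puncta, and receptor knockdown should reduce receptor staining. I'll also check that the receptor epitope is cytoplasmic, facing LC3B.

If both stain, the association may be rare or short-lived. I'll use six reactions: LC3B/p62 as a positive control, both single primaries, and unstimulated, 30-minute and 90-minute samples, all with E-64d/pepstatin pretreatment.

If only LC3B/p62 works, I'll save the remaining six for a tagged receptor, accepting that there may be little association to find.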